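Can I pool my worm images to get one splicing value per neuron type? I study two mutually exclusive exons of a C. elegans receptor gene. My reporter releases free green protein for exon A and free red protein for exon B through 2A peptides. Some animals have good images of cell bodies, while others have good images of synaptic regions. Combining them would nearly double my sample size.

Keep the two sets separate. Pooling assumes that a neuron has one color ratio throughout, and nuclear splicing does not guarantee that. In larval fly motor neurons, such reporters can lean further toward the majority exon at terminals than at cell bodies. If worms behave similarly, your pooled value would depend on which images happened to be usable. Support comes from a single fly gene, so allow for either direction, or no shift.

To find out, make a strain in which B produces green and A produces red. EGFP and mRFP1 are suitable because either can sit upstream and be read out of frame without a stop. Capture both regions in each worm with unchanged settings.

Within each region, multiply the original strain's red/green by the new strain's green/red and take the square root. Unequal detection cancels, leaving the B:A reporter ratio to compare between neuron types.

Next, compute log2 of synaptic B/A over somatic B/A for every worm, and average by strain. The mean of the two strain values estimates the shift independent of color, and half their difference estimates the color effect. Confirm that any shift survives sparser labeling and alternative background subtractions.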